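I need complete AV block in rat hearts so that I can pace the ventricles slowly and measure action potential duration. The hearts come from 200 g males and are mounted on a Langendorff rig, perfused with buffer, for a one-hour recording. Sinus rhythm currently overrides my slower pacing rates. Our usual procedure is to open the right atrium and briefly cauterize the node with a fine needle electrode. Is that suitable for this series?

Cauterize the node with your needle as planned, then confirm that atria and ventricles beat independently. Needles cause trouble in survival surgery, where the energized shaft sticks, tears the heart on removal and can make the rat bleed to death. Your hearts are already isolated and buffer-perfused, so there is no animal to bleed and no reason to change technique. Keep the lesion small, let the rhythm settle and begin pacing. Ablation results vary among laboratories, so verify that block is still present when each recording ends.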